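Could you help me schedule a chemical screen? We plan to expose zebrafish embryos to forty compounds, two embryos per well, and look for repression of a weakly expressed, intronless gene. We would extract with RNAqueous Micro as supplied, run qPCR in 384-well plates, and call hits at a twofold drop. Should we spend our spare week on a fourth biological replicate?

Before adding replicates, ask what every replicate would share. Repetition averages out scatter, but an impurity that survives the same purification each time, and registers as product, leaves a bias that no sample size removes.

Your assay will count genomic DNA along with the transcript. Since a repressor lowers only the transcript, a true twofold drop would look smaller, and you could discard real hits.

This is a practical risk with your kit. In two-embryo preparations its bundled DNase is insufficient, and some DNA persists after another digest. The RNeasy Plus Micro gDNA Eliminator column alone leaves just traces. That ranking is unexplained and rests on little evidence, so give the spare week to checking it.

Make about five RNeasy preparations with the column and five without, and digest half of each eluate with a heat-labile double-strand-specific DNase. Test 2 ng portions without reverse transcription against an ordinary gene and a multicopy repeat, with no-template controls. The repeat finds DNA that the gene overlooks. If the gene amplifies in column-treated RNA, schedule the digest for every screening sample and retest. If only the repeat comes up weakly, you can screen with the column alone.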